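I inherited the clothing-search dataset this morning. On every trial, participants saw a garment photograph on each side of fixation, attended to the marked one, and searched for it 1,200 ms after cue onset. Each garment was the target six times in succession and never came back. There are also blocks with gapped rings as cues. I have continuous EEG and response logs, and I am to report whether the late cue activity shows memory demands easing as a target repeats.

My main job is to find out what occupies the late window. Rings should give a late positive component (LPC) that declines. Garments may give a negative slow wave whose decline pushes voltage upwards. If I called both an LPC, I would conclude that clothes get harder to remember with practice.

1. I'll reference to averaged mastoids and baseline to the 200 ms before the cue. I can merge left and right targets, but rings and garments stay apart, because opposite trends could cancel.

2. Before any test, I'll collapse over repetitions, draw Fz, Cz and Pz individually, and map 475–700 ms. Positive and centroparietal suggests an LPC, which gets ordinary scoring. Sustained, negative and frontocentral suggests the slow wave. I need the map because sign depends on the reference.

3. For garments, I'll extract signed mean Cz voltage over that interval, per person and presentation. Positive peaks would misrepresent a negativity, and rectifying would discard the sign.

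4. I'll measure the anterior N2 at Cz over 200–250 ms, and the N400 over 350–450 ms at sites from the collapsed map. Both should be most negative for a new garment.

5. I'll run a Greenhouse–Geisser-corrected ANOVA, leaving presentations one and two separate and pooling later ones if they are noisy. Then I'll calculate mean(presentations 2–6) − presentation 1. A positive answer means the negativity shrank. If its course and map match the N400's, familiarity might explain it.

6. I'll check memory claims against behaviour and contralateral delay activity, taken as contralateral minus ipsilateral at PO7/8 and P7/8 over 300–1000 ms. It should shrink for both cue types. I'm excluding 200–300 ms because the N2pc grows after an object's first showing. The frontal P170 may stay flat, so I won't rely on it to show long-term storage.

My report must say that the slow-wave reading has only modest support and is no pure load measure. Garments and rings differ in meaning, nameability, complexity and pool size, and perhaps difficulty, so I can't say which would cause a difference.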